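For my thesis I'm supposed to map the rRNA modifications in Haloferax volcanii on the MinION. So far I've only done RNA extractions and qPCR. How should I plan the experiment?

I'd use direct RNA sequencing to compare native rRNA with unmodified in vitro transcripts, then confirm candidates independently. Haloferax has few rRNA modifications, so expect a short list. Start with Grosjean and colleagues' 2008 survey of its RNA modifications for your positive controls, and the Grohmann lab's nanopore work on archaeal rRNA.

- Grow three independent cultures in Hv-YPC at 45 °C to an OD600 of about 0.5. Remove the salty medium thoroughly, extract with TRIzol, wash twice with 75% ethanol and treat with DNase. Aim for 5 µg each, and check integrity on a gel or Bioanalyzer.
- Make the controls by amplifying the 16S and 23S genes from your own strain with a T7 promoter on the forward primer, then transcribing and purifying them.
- Add tails with E. coli poly(A) polymerase, because the standard adapter needs them. Custom adapters matching the rRNA 3' ends are better if you want only mature molecules.
- Prepare libraries with the current direct RNA kit (SQK-RNA004), starting from about 300 ng of tailed RNA, and use RNA flow cells. Aim for at least 1,000 reads per position, and keep the raw POD5 files.
- Basecall with Dorado, map with minimap2 to one copy of each rRNA, and compare errors and signal between native and control, for example with Remora. Mask differences between the two operons, which can mimic modifications, and keep sites found in all three cultures.

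A signal shift usually locates a modification to within a few bases without identifying it. The same modification can also show at one site and be missed at another. This may not hold for every setup, so check which known sites you detect in wild type, and report the rest as undetermined. For sites you can detect, deletion strains for the enzyme or guide RNA give the strongest assignments and are practical in Haloferax. RiboMeth-seq is better for ribose methylation, CMC primer extension for pseudouridine, and mass spectrometry for chemical identity.

Allow three to four months and budget for about four flow cells. Sequence the in vitro transcripts first, ideally beside someone who has loaded a MinION, so that you learn on material you can easily remake.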